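To an immunologist, it seems safe to assume that antibody against Ly6G removes just the white cells called neutrophils. In allergic mouse lungs, though, eosinophils can display the same molecule and disappear too, probably hit directly by the antibody.

Genome researchers have similar trouble tracking the gene-silencing complex HUSH through its component MPP8, which also keeps other company and can accumulate where HUSH is being lost. Each marker has a second owner that is easily overlooked.

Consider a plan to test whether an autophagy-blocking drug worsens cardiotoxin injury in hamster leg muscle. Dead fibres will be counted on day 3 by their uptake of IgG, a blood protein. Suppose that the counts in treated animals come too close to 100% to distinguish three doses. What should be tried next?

A lone marker is defining the count under new conditions, so it may have a second owner here too. Alongside dead fibres, the equivalent of neutrophils or HUSH, there may be living ones with permeable membranes. The drug would then be blamed for deaths that never occurred.

That remains a suspicion in hamsters. But in injured mice with weakened autophagy, fibres across most of a section can absorb IgG, displace the membrane-supporting protein dystrophin inward, and apparently survive. Before changing doses, rescore the slides blind. Positive fibres of normal size and shape, with nuclei at the edge and no inflammatory cells around them, should be listed as leaky. Then check around day 6, when survivors should be full-sized and IgG-free, and replacements small with central nuclei.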